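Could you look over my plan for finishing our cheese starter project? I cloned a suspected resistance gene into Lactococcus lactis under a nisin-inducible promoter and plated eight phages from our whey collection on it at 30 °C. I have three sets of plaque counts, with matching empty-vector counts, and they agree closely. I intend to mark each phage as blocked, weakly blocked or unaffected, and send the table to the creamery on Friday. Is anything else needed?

Friday's table could label a phage "unaffected" when the gene strongly restrains it. Infections that release fewer progeny can still make plaques, although a fivefold loss per cycle compounds to 125-fold over three cycles. Your counts could agree perfectly and all miss this. Before assigning labels, measure multiplication in broth for all eight phages, especially the apparent negatives.

1. Grow both strains to the same exponential-phase density with identical nisin induction. Check that the gene does not slow growth, since that alone can lower phage yield.
2. Run a pilot time course for each phage, starting near 0.001 to 0.01 phage per cell and three hours. Choose a point where the control has amplified at least a hundredfold but has not plateaued, because inhibited phage can catch up afterward.
3. Give equal doses to both cultures and to cell-free broth, which supplies the input titer. Incubate them identically for the chosen time.
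4. Remove the cells and titer everything on one permissive strain lacking the gene, so that defense cannot act during counting.
5. Calculate R = final titer / input titer, then log protection = log10(R control / R defense). Give the mean and uncertainty from at least three independent cultures.

If the control amplified well, an R near or below one means no net replication, while a higher R reproducibly below the control means partial defense. A control that barely amplifies tells you nothing. Leftover input limits measurable protection and cycle times differ, so avoid finely ranking different phages.

Send both sets of results, writing "no defense detected" only where both are negative. Broth can give larger, more repeatable effects, but that evidence comes from one abortive-infection family in enteric bacteria. Your paired columns will show whether it holds for this gene. A large drop in plaques demonstrates protection either way.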